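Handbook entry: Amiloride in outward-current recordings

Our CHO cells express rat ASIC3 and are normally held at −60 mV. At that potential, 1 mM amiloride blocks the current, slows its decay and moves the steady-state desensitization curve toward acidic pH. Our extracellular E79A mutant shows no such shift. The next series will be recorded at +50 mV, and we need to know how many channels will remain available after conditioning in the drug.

Most people would reuse the negative-voltage shift, but that can overestimate it about fivefold.

1. Measure desensitization midpoints with and without amiloride at both voltages, and compare the control-minus-drug differences. Expect only about 0.1 pH units at +50 mV, because positive voltage probably expels the charged blocker from the pore.
2. Measure block and decay separately at each voltage, because slowed decay persists even when block weakens and the shift nearly vanishes.
3. Examine E79A without drug before inferring an external site, because the mutation may disrupt desensitization rather than binding.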